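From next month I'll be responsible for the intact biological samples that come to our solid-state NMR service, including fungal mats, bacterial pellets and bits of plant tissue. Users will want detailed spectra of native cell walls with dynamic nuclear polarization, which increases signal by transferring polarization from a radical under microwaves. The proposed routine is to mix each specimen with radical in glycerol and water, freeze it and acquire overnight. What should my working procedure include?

I need evidence that the specimen itself is enhanced before I give it a night. Aspergillus fumigatus mycelium, after freezing and dialysis, gets no enhancement from simple or extended mixing, whereas grinding with the radical solution yields something like thirtyfold. I can't assign those numbers to other specimens, and grinding could harm them. I'll grind that material routinely and put the rest through these steps.

1. I'll take carbon cross-polarization spectra of a mixed portion with the microwaves on and then off, holding everything else fixed.
2. I'll divide on by off for peaks unique to the specimen. For fungal walls, that means the sugars at 99–105 ppm, away from glycerol.
3. If the gain is sufficient, I'll proceed. Otherwise I'll grind an equivalent portion in radical solution for 10–15 minutes and repeat the pair.
4. If both portions do badly, I'll check the radical stock and microwaves with a standard and put right any fault.
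5. If the standard is fine, I'll examine the specimen by electron paramagnetic resonance. With radical still present, my first attempt will be more grinding. With radical being lost, it will be washing a new portion and grinding it cold.
6. Whenever I grind, I'll compare conventional spectra before and after for altered peak positions or widths.

A colleague reading over my shoulder asks, "Do we actually understand why grinding makes the difference in that fungus?"

The cause isn't settled. The likeliest account is that grinding gets the radical into the wall. It might instead disperse clumps and mix their water with glycerol, so that everything freezes into the uniform glass that favors polarization transfer. The on/off ratio exposes poor enhancement under either account. I'll make it the first measurement for each new material and choose the lightest handling that gives the user enough signal.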